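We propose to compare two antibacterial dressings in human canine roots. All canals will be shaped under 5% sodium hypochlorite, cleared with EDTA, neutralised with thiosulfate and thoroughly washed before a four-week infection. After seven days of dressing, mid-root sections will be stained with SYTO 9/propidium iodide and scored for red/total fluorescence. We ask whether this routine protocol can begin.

Most reviewers would worry about leftover disinfectant killing the inoculum, but neutralisation and washing address that. My concern is that a chemically roughened solid will be stained and measured together with the cells. Such surfaces offer countless weak binding sites, which can keep a reagent through rinsing. Beads used to hold vesicles during RNA loading do this, adsorbing RNA that is then mistaken for cargo.

Here the dentin could keep dye that is then mistaken for dead bacteria. Both dressings would look too effective, and a shared background could obscure their difference.

Hypochlorite, particularly with EDTA, can make bacteria-free dentin fluoresce red in a gradient fading from the canal. Dye retention is the probable explanation, and the evidence is largely qualitative, with no correction factor available. Neutralisation does not undo the erosion. Please remove hypochlorite from preparation altogether. Shape under saline, use sonically activated 17% EDTA for the shortest time that opens the tubules, and finish with ultrapure water. Also give each dressing to uninfected roots, imaged at matching depths and settings, to estimate its background.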